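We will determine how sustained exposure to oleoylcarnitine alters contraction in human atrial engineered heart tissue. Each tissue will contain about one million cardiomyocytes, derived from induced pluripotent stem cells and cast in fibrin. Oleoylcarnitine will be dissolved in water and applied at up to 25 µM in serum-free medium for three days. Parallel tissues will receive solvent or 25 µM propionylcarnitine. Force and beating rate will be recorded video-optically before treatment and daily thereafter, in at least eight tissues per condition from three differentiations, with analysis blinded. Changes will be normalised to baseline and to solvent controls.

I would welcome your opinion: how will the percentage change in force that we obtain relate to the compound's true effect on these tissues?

I'll follow the compound first. It passes from water into medium, where some can stick to plastic, silicone and fibrin, or bind albumin if the supplement contains any. Some enters membranes, and some is oxidised or hydrolysed. Assuming roughly 1.5 mL per well, there are only about 40 nmol available, so the free concentration could fall well below 25 µM between feeds. That matters for quoting potency or comparing with plasma, but the tissue's response to the dosing regimen is still measured correctly.

Next I follow the force. The cells pull on the matrix, the matrix bends the posts, and the camera converts deflection into force. Post stiffness, magnification and cell number largely cancel against each tissue's baseline, while solvent controls remove maturation and medium drift. What gets left behind is resting tension, since twitch amplitude is peak minus diastolic deflection. A contracture would appear as a smaller twitch, but resting length in the same videos would reveal it.

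Finally, I wonder whether a change in spontaneous rate could masquerade as a change in contractility. These tissues usually have a fairly shallow force-frequency relationship, so modest shifts should contribute little. A large shift or arrest would be evident and would call for a paced recording.

I therefore expect the percentage change to be a fair estimate of the true effect on twitch force, in both direction and approximate size. I would report it against nominal concentration, with the medium composition and feeding schedule, and alongside rate and resting length.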